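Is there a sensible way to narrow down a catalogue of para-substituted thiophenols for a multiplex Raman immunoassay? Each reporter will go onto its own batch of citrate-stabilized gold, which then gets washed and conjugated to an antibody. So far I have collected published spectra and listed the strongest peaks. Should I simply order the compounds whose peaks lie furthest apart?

Look up each substituent's Hammett σp first, because a well-separated peak is useless if the gold precipitates. Thiol binding removes citrate and reduces the charge that holds particles apart. Groups with strongly positive σp, such as nitro, cyano and trifluoromethyl, limit that loss. Methoxy, hydroxy and amino have negative values and promote aggregation, however water-friendly they look.

Order the highest-σp compounds whose bands you can resolve. This is a guide with no firm cutoff, so centrifuge and resuspend a small coated batch beside an uncoated one. Reject reporters that give violet colour, black sediment or reduced absorbance.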